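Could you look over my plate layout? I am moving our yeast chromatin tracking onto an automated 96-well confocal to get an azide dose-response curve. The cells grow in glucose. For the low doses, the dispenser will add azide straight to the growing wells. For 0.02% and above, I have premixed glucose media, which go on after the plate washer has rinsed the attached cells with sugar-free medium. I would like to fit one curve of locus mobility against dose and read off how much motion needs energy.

Your layout changes delivery partway along the dose axis. At 0.02%, expect azide added directly to slow a locus about twice as much as azide given after a sugar-free wash. Your curve could therefore flatten or reverse just where the plate washer takes over. Direct addition acidifies the cytosol more strongly, which is the likely, though unproven, reason.

Use one route for every dose. If you need both, run two complete series and fit them separately. Include untreated, starved and washed-then-refed wells at the same medium pH, and image each well 30 minutes after treatment.

Record a frame every 0.5 seconds for a minute. Take K as the slope of the ensemble mean square displacement over the first ten lags, and plot 1 − K(treated)/K(untreated).

In parallel wells, measure ATP by luciferase, cytosolic pH by calibrated pHluorin, and cell volume. Before attributing slowing to energy loss, see whether sorbate titrated to the same cytosolic pH reproduces it. The gap may differ with other doses or on-plate washing, so check both routes on a pilot plate.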